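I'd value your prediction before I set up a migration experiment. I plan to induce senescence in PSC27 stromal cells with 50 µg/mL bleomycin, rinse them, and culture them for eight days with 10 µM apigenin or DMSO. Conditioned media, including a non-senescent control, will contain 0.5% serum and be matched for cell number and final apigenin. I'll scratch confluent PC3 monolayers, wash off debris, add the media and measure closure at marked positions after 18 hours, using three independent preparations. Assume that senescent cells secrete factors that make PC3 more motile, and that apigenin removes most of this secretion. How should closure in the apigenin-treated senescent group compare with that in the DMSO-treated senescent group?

A scratch closes through both movement and division, so the main question is whether senescent medium could fill the gap by stimulating PC3 growth. PC3 cells take roughly a day or more to double in full serum, and these cultures will be confluent, in 0.5% serum, for only 18 hours. Only the difference in division between media matters, and it would need to be large to rival migration from the edges. It is likely to be modest and, if apigenin also removes secreted mitogens, to reinforce the expected difference.

Apigenin carried into the assay could also slow PC3 cells directly. However, its final concentration is matched across media, so it could lower closure in every group without explaining a difference between them. Matching cell number likewise prevents weaker medium from simply reflecting fewer stromal cells.

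Closure should therefore be lower with medium from apigenin-treated senescent cells than with medium from DMSO-treated senescent cells, leaving a wider gap at 18 hours. Since apigenin removes most, but not all, of the motility-promoting secretion, closure should fall towards the non-senescent control and probably remain slightly above it. The difference can reasonably be read as mainly reduced migration.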